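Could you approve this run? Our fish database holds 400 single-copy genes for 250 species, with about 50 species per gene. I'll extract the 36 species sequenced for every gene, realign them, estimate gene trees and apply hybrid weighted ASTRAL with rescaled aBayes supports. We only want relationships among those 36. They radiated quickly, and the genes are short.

Most people would worry about incomplete lineage sorting, but you have chosen a summary method built for it. I looked harder at the thinly filled source table, because the best method for full data may stop being best when most entries are blank. At 80% scattered absence, hybrid weighted ASTRAL can slip behind ASTRAL-III, for no reason yet identified, and your database is that sparse overall.

That problem requires gaps in the gene trees that the program actually receives. Yours will each contain all 36 species, so nothing is missing, and the other 214 species never enter the calculation. You have complete and probably noisy gene trees, which suit weighting well. Keep the weak branches and run it as written.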